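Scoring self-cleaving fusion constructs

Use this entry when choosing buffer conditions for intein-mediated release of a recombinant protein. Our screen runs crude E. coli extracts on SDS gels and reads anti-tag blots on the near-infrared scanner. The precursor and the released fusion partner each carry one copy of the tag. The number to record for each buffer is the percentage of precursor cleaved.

Most people first divide product signal by total signal. However, an antibody may detect the same tag very unequally on different fragments, by an amount nobody can yet predict.

1. Blot and Coomassie-stain matching dilutions of purified, partly cleaved fusion, because staining is independent of the antibody.
2. From linear readings, calculate each form's factor as blot signal × sequence mass ÷ stain signal, which approximates response per molecule.
3. Divide screening signals by their factors before calculating percentages, so both forms count equally.
4. Replace the antibody if stained product barely blots, because blank lanes could hide cleavage.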